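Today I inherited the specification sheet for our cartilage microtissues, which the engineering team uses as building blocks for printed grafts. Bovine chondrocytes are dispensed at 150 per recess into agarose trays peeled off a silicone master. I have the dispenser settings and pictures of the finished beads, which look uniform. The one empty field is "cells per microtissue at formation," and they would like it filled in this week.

I'm tempted to type 150, but that is the most a bead could start with. Peeling the gel off its master may leave ragged walls, where cells get wedged however nonstick agarose is. Anything up to about half could be missing from a handsome bead. Waiting a few days would probably free only a minority, and I wouldn't count on coating the master either.

The evidence for losses that size is slim and silicone may behave differently, so I need our own figure. First I'll count roughly ten shots from the stirred reservoir. Then comes the decisive part: I'll seed dyed cells in spare trays and, at 12 hours, scan several recesses per batch from lip to base. Subtracting every cell outside the bead from the delivered count gives my number, and dividing that by the delivered count gives the fraction collected. Nuclei in a few young beads should agree.

The sheet will list seeded and incorporated cells separately, with standard deviation, recess count and time. If the scans show no strays, the delivered count stands.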